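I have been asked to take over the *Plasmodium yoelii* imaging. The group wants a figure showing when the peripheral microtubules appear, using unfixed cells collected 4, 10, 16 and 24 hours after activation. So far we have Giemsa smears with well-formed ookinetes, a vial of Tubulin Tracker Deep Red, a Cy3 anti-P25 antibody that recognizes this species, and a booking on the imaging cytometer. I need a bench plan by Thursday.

A live-cell dye reports only the microtubules it can reach. In *P. berghei*, this one labels 4-hour zygotes yet barely labels intact 24-hour ookinetes, apparently because of an entry barrier. If *P. yoelii* behaves similarly, simply adding dye would make my series fade just as the array forms.

Brief permeabilization before staining is therefore the step to test. The evidence is qualitative, other labs have mixed results, and I am changing species. The barrier's onset is also unknown, so I will run pairs at every time point.

1. I will make enriched PBS by adding 2 mM HEPES, 2 mM glucose, 0.4 mM sodium bicarbonate and 0.01% BSA to PBS.
2. I will break up clumps through a 26-gauge needle and halve each harvest.
3. One half gets 250 µg/mL L-α-lysophosphatidylcholine in that buffer for 2 minutes, followed by a buffer wash. The other stays untreated.
4. Both get Tubulin Tracker at 1:2000 plus Cy3 anti-P25 in enriched PBS for 45 minutes at room temperature.
5. I will resuspend in calcium- and magnesium-free Dulbecco's PBS, filter through 40 µm mesh and acquire.
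6. I will gate on P25, then circularity and aspect ratio. Gating on tubulin would hide the dark cells.

Peripheral signal appearing only in treated ookinetes would tell me the barrier applies here. Even then I expect just some to label, so I will record the fraction. If it is very low, I will vary concentration and exposure and keep the gentlest condition that gives signal with normal shape.

My figure will show focus versus array, since intensity cannot tell me which stage has more polymer. Any apparently missing array needs checking by fixed-cell immunofluorescence. The legend will say "unfixed," because I do not know whether treated cells remain viable or motile.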